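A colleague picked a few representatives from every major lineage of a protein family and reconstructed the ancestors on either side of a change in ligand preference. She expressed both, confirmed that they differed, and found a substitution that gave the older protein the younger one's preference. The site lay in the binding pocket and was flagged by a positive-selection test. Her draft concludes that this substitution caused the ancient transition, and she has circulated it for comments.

The draft establishes sufficiency but takes timing for granted. With so few representatives, later convergent gains could masquerade as one ancient substitution and still satisfy all her tests.

She should sample each lineage thoroughly, particularly its early branches, include close outgroups, and redo the tree and ancestors. A residue confined to separate nested clades would point to later origins. She should then test whichever substitutions now map stably to the branch in the new older ancestor. Meanwhile, her conclusion should state that the substitution can produce the shift and that its date remains sampling-dependent.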